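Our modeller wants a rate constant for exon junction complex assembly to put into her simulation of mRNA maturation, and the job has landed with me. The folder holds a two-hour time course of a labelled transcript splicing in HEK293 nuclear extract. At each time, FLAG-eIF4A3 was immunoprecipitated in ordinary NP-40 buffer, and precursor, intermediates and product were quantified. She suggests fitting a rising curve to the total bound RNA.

RNA reaches these beads by at least two routes. Some is enclosed by eIF4A3 that MAGOH–Y14 has locked, and some rides along in splicing complexes with which eIF4A3 is only loosely associated. Their proportions can change over time, so fitting the sum could make assembly look too early. Using only the spliced band won't rescue the rate either, since the clamp forms before ligation.

I'll repeat the series, dividing every sample between the ordinary buffer and buffer containing 1% Empigen BB for both binding and washing. The detergent eliminates the loose route, while finished clamps endure it without being crosslinked. That also lets me check the curve with FLAG-Y14, whose indirect attachment survives. Each bait goes in before time zero.

For every band, I'll take (bound signal − tag-only signal) ÷ input signal × input fraction loaded. The fit will use the Empigen-resistant species that contain the first exon, weighted by their molar abundance.

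The support for this approach is qualitative, so I'll compare late spliced mRNA between buffers to gauge losses. I'll also warn her that the plateau does not give absolute occupancy.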